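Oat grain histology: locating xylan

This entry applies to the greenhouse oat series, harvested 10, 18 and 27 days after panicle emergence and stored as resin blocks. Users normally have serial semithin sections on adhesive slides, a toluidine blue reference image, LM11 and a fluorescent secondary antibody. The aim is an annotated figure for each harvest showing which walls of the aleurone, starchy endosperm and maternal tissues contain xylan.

Always draw the figure from alkali-treated sections. In differentiated grain, arabinofuranosidase leaves three to four layers under the aleurone almost unlabeled even though they contain xylan.

1. Cover sections with 2 M urea for 30 minutes, then rinse well in PBS. Swelling makes the walls more accessible.
2. Treat one set with NaOH. This step matters most, probably because it removes acetyl groups. Begin with 0.1 M for 30–60 minutes at room temperature. These conditions need piloting, so vary strength and duration and keep the gentlest combination that reaches a signal plateau without tearing or lifting sections.
3. Give adjacent sets arabinofuranosidase or buffer instead, to show where masking occurs. Add a lichenase set if you want to examine obstruction by mixed-linkage glucan.
4. Rinse in PBS until neutral, typically three times for five minutes, because leftover alkali impairs antibody binding.
5. Block for 30 minutes in PBS with 1% BSA to limit background.
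6. Apply LM11 in the same solution for at least an hour at room temperature and then overnight at 4 °C. Wash, apply the secondary, wash again and mount.
7. Run two controls on unmasked sections: xylanase digestion, and LM11 preincubated with wheat arabinoxylan. Each should eliminate specific signal.
8. Photograph all sets with the same settings and inspect each tissue separately, since a brighter aleurone says nothing about its neighbors. Weak maternal labeling, or sparse signal where chemistry finds plenty of xylan, suggests that masking remains.
9. Repeat the comparison for every harvest, because masking can make xylan seem to arrive late.

The supporting evidence is qualitative and comes from oat. NaOH also breaks ferulate esters and loosens walls, so do not cite a gain as proof of acetylation or convert brightness into content. Leave it out for ester-dependent epitopes, such as methylesterified pectin or feruloylated xylan, which it destroys.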